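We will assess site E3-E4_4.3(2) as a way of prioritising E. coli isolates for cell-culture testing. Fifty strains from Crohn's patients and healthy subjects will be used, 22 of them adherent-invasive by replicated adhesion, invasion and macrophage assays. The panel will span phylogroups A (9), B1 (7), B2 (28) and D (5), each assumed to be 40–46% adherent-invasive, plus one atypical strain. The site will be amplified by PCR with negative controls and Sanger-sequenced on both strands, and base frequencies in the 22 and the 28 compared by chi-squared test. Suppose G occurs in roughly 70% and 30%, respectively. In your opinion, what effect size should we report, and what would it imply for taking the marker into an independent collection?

The feature that draws attention is that B2 supplies 28 of the 50 strains. Because E. coli is strongly structured by lineage, a base that merely marks B2 could appear to predict invasion. That would require B2 to hold a disproportionate share of the adherent-invasive strains, however, and here every phylogroup is assumed to be 40–46% adherent-invasive. Even if G tracked phylogroup perfectly, so small a spread could create a difference of only a few percentage points, far short of 40. The single atypical strain cannot account for it either.

The association can therefore be reported as it stands. The nearest whole counts are about 15 of 22 and 8 of 28, giving an odds ratio of roughly 5.4 (95% interval about 1.6–18) and a difference in G frequency of roughly 40 percentage points (about 14–65). Uncorrected chi-squared is about 7.8, with p near 0.005, and all expected counts exceed ten, so the test is appropriate. I would lead with the odds ratio and its interval, alongside the raw table.

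For prioritisation, these figures mean sensitivity and specificity of about 70% each, with a positive likelihood ratio near 2.3. In a collection like this one, selecting G isolates would raise the yield of adherent-invasive strains from 44% to about 65%. At a prevalence of 20%, the yield would rise to roughly 37%. In either case, about three in ten adherent-invasive strains would be left in the lower-priority group, so absence of G cannot exclude the phenotype.

The result would justify taking the marker into an independent collection. Fix G as the positive call beforehand and phenotype all isolates blind to genotype. Roughly 80 strains per phenotype would estimate sensitivity and specificity to within about ten points. The marker would be a moderately useful way to order the testing queue, with cell culture still providing the classification.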